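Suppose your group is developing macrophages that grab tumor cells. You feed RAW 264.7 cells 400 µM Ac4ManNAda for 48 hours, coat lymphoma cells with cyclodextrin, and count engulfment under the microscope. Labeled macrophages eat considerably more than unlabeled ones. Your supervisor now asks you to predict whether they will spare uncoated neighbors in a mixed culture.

That prediction depends on why they eat more. Recognition favors coated cells, whereas an activated macrophage may grab more of everything. And adamantane labeling does activate this line. With no cyclodextrin anywhere, CD11b climbs, and CD86 and F-actin reach roughly the levels you would get from lipopolysaccharide, or LPS. Your comparison lumps the two effects together.

Begin by measuring labeling and growth side by side, since the label may take two days to appear. If the MTT signal drops by about a third, repeat with equal cell numbers and a death stain. The cells may simply be dividing slowly.

Then take the reagent apart, leaving cyclodextrin out. Alongside vehicle and the whole molecule, use amantadine and adamantanecarboxylic acid, up to 800 µM, for the tag. Use 2 mM ManNAc for the poorly absorbed sugar, 400 µM Ac4ManNAc for acetylation, and 24 hours of 100 ng/mL LPS as your yardstick. Divide each marker's fluorescence by its vehicle value. Expect the tags to reproduce part of the response while ManNAc stays quiet.

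Are these M1 cells? Look before you say so. Measure phalloidin by cytometry, glucose uptake after short and long exposures, and nitric oxide by Griess assay. Labeling alone should yield no nitric oxide.

Now comes the step that matters most. Offer a single labeled batch uncoated targets, coated targets, and coated targets preblocked with amantadine. Coated minus uncoated capture estimates recognition, and blocking should take much of it away. Next, using only uncoated targets, subtract unlabeled from labeled macrophage capture. That estimates activation, and it is your warning about the neighbors. See whether amantadine pretreatment of macrophages also increases capture with dose.

Our knowledge here rests on one cell line, with no established mechanism. Test your reagent for endotoxin, and repeat these controls before promising selectivity in primary cells.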